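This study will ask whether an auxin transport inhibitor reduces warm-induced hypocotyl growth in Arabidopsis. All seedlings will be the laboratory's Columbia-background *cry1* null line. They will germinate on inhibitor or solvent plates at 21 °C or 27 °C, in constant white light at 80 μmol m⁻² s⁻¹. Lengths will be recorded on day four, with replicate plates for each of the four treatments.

Hypocotyl lengths reflect both the promotion of growth by warmth and its restraint by light. In wild-type seedlings warmed from germination, bright continuous light or bright long days leave almost no warm response for an inhibitor to reduce. In continuous light, much of that restraint comes from CRY1. Our seedlings lack this receptor, and such seedlings respond strongly on this schedule at 40 to 100 μmol m⁻² s⁻¹. The planned lighting is therefore suitable.

The plate will be the unit of replication. We will fit log-transformed plate means to temperature, inhibitor and their interaction. The interaction will test whether the compound changes the proportional response to warmth, and we will give its confidence interval. We will also tabulate lengths in millimeters and the percent increase, 100 × (warm/cool − 1), so that general stunting is visible. Solvent plates will supply the reference response.

Conclusions will apply to this genetic background and growth schedule. We will proceed at 80, warming from germination, with the standard factorial analysis.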